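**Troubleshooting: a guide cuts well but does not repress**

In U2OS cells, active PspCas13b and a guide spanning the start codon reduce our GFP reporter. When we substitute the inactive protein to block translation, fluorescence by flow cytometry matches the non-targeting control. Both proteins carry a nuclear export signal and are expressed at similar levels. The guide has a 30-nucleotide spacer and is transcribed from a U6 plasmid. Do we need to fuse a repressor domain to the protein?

The telling detail is the pairing of a U6 guide with an exported protein. U6 guides stay mostly nuclear, even with Cas13b. The little that reaches the cytoplasm may support cleavage yet be too scarce to keep start codons covered. Before adding domains, express the guide from a U1 cassette so that it is capped and exported. Build it in this order:

1. Begin with about 400 bp of the human U1 promoter.
2. Make the first transcribed nucleotide adenosine.
3. Replace the entire snRNA body with your spacer followed by the direct repeat. Exclude stem-loop 4 and the Sm site, which causes nuclear re-import.
4. Retain about ten nucleotides of native downstream sequence.
5. End with the U1 3′ box instead of a polymerase III terminator or polyadenylation signal.

Keep the same protein, and measure both cassettes against their own non-targeting controls, since the gain depends on the reporter. Export has been visualised only with CasRx, so check yours by RNA FISH. Co-express Cas13b when you do, because unbound U1 guides appear unstable.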